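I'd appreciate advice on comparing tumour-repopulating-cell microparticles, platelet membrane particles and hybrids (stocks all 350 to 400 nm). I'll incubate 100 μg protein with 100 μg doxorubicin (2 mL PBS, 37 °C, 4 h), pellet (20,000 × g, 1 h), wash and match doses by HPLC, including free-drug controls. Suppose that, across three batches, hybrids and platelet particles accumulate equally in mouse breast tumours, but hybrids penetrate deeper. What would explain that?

Accumulation and penetration depend on different properties. How much reaches a tumour largely reflects circulation time and capture, which platelet proteins can support through CD47 and adhesion molecules such as P-selectin. Moving beyond the vessels means passing through matrix gaps that are often smaller than a 350 to 400 nm particle, so deformability matters. Tumour-repopulating cells are unusually soft and shed soft microparticles, a property that hybrids could partly inherit.

I did consider whether loading could change the sizes, since your measurements describe the stocks. To explain the result, it would have to shrink hybrids or aggregate platelet particles substantially and selectively in all three batches. Roughly 90 µM doxorubicin in isotonic buffer at 37 °C is a mild treatment, with no sonication or electroporation, and all preparations undergo the same spin. Gross aggregation would also probably change clearance and total accumulation, which are the readouts most sensitive to it, yet your accumulation is equal. Sizing the washed particles is an easy confirmation, but I wouldn't expect it to overturn the finding.

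The likeliest explanation is therefore that the platelet component gives both carriers similar delivery to the tumour, while the tumour-repopulating-cell component makes hybrids more deformable and better able to leave vessels and move through tissue. To test that, compare the loaded particles' stiffness by atomic force microscopy and measure a carrier label's distance from CD31-positive vessels alongside doxorubicin. I'd expect hybrids to be softer than platelet particles, and to lose some of their depth advantage when made with stiffer microparticles from conventionally cultured tumour cells.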